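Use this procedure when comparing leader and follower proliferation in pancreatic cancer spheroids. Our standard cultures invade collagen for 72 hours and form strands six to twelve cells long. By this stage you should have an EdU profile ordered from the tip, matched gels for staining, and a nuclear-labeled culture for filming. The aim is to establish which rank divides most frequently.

1. Score S (EdU), G2 (cytoplasmic cyclin B1 without phospho-histone H3), M (phospho-histone H3), and cycling cells (Ki-67). Forward movement during G2 can give leaders the most divisions despite the least EdU. Two-color FUCCI masks this by giving S and G2 one color.
2. Above all, graph G2/S and M/Ki-67 against rank, alongside raw fractions. Stationary cells with uniform phase lengths give flat ratios, so higher values in front suggest drift.
3. Pulse EdU for 15 to 120 minutes and fix at once. Unlabeled G2 cells are older and should have traveled farther forward.
4. Record live divisions per cell-hour, because lengthy mitoses inflate fixed counts. Average signed, tip-relative velocities over about a hundred division-aligned tracks to cancel random motion.
5. Test whether the motion explains the mitoses. Model each phase with measured diffusion, G2 drift, and phase durations, fitting cycle entry to EdU and doubling cells at mitosis.
6. Repeat these checks for every new line, because the effect has not appeared consistently across laboratories.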